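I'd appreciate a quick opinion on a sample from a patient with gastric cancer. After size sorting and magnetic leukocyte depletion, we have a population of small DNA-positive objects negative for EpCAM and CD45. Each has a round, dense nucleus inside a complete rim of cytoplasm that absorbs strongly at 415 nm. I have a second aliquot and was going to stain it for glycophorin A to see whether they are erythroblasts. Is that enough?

Yes, go ahead. Unstained events after this enrichment are often bare nuclei, which call for concanavalin A staining, but that concern applies to objects without cytoplasm. Yours all have a complete rim, and its absorbance suggests hemoglobin.

Stain the aliquot for glycophorin A alongside DNA, tumor and leukocyte markers, using red cells as a positive control and leukocytes as a negative control. Count nucleated cells positive only for glycophorin A as erythroblasts, and divide by the blood volume that aliquot represents. Leave any cells that stay negative unclassified.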